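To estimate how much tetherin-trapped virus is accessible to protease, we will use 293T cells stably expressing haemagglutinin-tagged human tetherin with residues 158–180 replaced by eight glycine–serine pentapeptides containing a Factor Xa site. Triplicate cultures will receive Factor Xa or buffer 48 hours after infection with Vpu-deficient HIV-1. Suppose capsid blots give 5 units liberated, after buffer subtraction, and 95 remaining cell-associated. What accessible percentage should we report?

The arithmetic gives 5/(5 + 95), or 5%, but that measures accessibility only if the engineered tetherin traps virus. Could the modification have prevented this? A flexible linker inserted with both membrane anchors intact might well be tolerated. Here, however, residues 158–180 have been replaced. Human tetherin ends at residue 180, and this stretch contains the GPI attachment site, near serine 161, and the hydrophobic signal needed to add the anchor. Glycine–serine repeats cannot substitute for that signal.

Tetherin holds particles by leaving one anchor in the cell membrane and the other in the viral envelope. With only its N-terminal transmembrane anchor, our protein will not form that bridge, and Vpu-deficient virus should escape much as it does from cells without tetherin. The 95 cell-associated units would then largely represent intracellular or assembling Gag and capsid, along with any adsorbed or endocytosed particles. The 5 liberated units could reflect nonspecific release or variation in the buffer subtraction, and cannot be assigned to cleaved tethers.

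We will therefore rebuild the construct with the cleavable linker inserted upstream of an intact GPI signal. We will confirm that it restricts release, comparing it with wild-type tetherin and tetherin-negative cells, and include a non-cleavable control for Factor Xa specificity.

We should report no accessible percentage from the present construct, because it provides essentially no tetherin-trapped virus to measure.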